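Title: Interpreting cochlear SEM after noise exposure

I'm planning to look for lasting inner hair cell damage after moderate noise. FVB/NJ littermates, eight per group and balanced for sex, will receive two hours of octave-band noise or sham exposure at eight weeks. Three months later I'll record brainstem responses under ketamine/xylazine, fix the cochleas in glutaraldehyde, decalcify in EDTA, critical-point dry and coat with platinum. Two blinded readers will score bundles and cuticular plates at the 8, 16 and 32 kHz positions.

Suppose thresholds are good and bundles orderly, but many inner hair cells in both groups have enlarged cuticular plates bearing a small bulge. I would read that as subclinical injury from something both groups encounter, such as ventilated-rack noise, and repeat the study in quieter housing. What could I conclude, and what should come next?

A feature found equally in exposed and sham ears is unlikely to come from the experimental noise, but that comparison cannot identify its cause. The groups share their housing, and they also share their genotype, age, anaesthetic and tissue preparation. Calling the plates enlarged further implies a normal reference, and if that expectation comes from other strains or younger mice, the difference need not represent injury at all.

Rack noise is possible, although nothing here specifically supports it. Much ventilation noise lies at frequencies that mice hear poorly, and sound sufficient to remodel many cuticular plates might be expected to disturb some bundles. Good thresholds do not exclude subtle inner hair cell or synaptic damage, but they provide no evidence for it either. Brief anaesthesia shortly before fixation is an unlikely cause of plate enlargement.

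Preparation deserves more weight, because fixation can produce apical blebs and drying can shrink surrounding tissue around a stiff plate. This explains a bulge more readily than a truly larger plate. Genetic background could explain both. FVB/NJ mice are inbred, so an inherited peculiarity of the apical actin network, perhaps developing with age, would appear in both groups and could coexist with good hearing. A repeat in quieter housing would then consume roughly five months and reproduce the same ambiguity.

The defensible reading is that the exposure left no detectable additional change in these measures, while the shared morphology remains unexplained. Attributing it to environmental injury carries a high risk of mislabelling a strain characteristic, which seems the likelier explanation, though it is far from certain. The quieter repeat should be replaced by a small comparison of unexposed FVB/NJ mice and a good-hearing strain such as CBA/CaJ, housed on the same racks and processed together at eight weeks and five months. One ear from each should be examined as a phalloidin-stained whole mount, to show whether the plate itself is enlarged in tissue that has never been dried.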